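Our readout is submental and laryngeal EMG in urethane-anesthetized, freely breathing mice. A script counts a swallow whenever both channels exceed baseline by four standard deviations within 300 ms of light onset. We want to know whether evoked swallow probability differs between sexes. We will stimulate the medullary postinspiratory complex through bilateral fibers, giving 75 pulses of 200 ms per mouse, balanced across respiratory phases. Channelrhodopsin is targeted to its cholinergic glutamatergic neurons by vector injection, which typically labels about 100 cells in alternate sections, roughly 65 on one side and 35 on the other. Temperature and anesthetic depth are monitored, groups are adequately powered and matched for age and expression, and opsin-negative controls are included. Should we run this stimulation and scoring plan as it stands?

Your script registers that two muscle groups became active shortly after the light, so the comparison depends on what can make that happen.

Light or heat artifacts and chance coincidences with spontaneous activity should appear in your opsin-negative controls. The uneven labeling might affect the strength of the drive, but you illuminate both sides and match expression between groups, so it gives no evident route to a sex difference. Respiratory phase is balanced, and temperature and anesthetic depth are monitored.

The harder case is a real, opsin-dependent response that is not a swallow. The postinspiratory complex is involved in laryngeal closure after inspiration as well as swallowing, and submental muscles also participate in other airway movements. Stimulation could therefore recruit both channels without producing a swallow. Four standard deviations above a quiet baseline can be a small contraction, and your rule ignores burst shape and order. A swallow is a brief, stereotyped sequence, whereas directly driven activity would be expected to follow the light pulse, yet both would pass.

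Your controls cannot expose this, because opsin-negative mice produce neither evoked response. Balancing phases also leaves the two mixed together. If one sex swallowed on 60 percent of trials and the other on 30 percent, with nonswallow activation on the remainder, your script could score them identically. A difference in laryngeal activation alone could equally look like a difference in swallowing.

Keep the stimulation plan, but change the scoring before you run the comparison. Use the threshold only to flag candidates, then classify them, blind to sex, as swallows or nonswallow activation from burst shape, duration and submental-to-laryngeal timing. Validate those criteria first in a few mice of each sex against water-evoked swallows, confirmed by pharyngeal pressure or direct observation.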